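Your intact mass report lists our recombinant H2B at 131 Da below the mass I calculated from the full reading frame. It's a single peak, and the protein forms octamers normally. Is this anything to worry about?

No, this is what you'd expect when the initiator methionine has been removed. A methionine residue contributes 131.2 Da to the average mass, and E. coli methionine aminopeptidase clips it off efficiently when the next residue is small, such as proline, alanine or serine. That applies to the commonly used H2B constructs. Native H2B loses this methionine too, so your protein has the normal mature start.

To confirm it, check that the second residue in your construct is a small one, then recalculate the mass without the first methionine. Use the average mass unless the report specifies monoisotopic, as the two differ by roughly 8 to 9 Da for a protein this size. Agreement within about 1 to 2 Da is all you need. The single peak suggests that processing was essentially complete, and normal octamer formation fits with a healthy protein. I'd only look further if the second residue is bulky or the corrected mass still disagrees, in which case sequence the plasmid and compare it with the reading frame you used.

Record the processed mass as your reference for future batches and labeling reactions. If a later prep shows a second peak 131 Da heavier, that is just some retained methionine, which rarely matters unless you need a defined N terminus for ligation or modification. Conventional histone numbering also omits this methionine, so check for an offset of one when you design mutants.

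You can go ahead and use this batch as it is.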